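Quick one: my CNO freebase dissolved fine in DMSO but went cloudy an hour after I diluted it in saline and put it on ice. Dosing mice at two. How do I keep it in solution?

Take it off the ice. CNO freebase can crystallize out of saline, and chilling encourages that. The safest fix for two o'clock is a fresh dilution kept at room temperature.

1. Check that the DMSO stock is fully thawed and clear. DMSO freezes at about 18 °C, so warm it briefly if needed.
2. About 15 to 30 minutes before dosing, add the stock gradually to sterile saline at room temperature or up to 37 °C, vortexing as you go.
3. Keep the concentration low. At an injection volume of 10 mL/kg, you need 0.1 mg/mL for 1 mg/kg, or 0.3 mg/mL for 3 mg/kg. With a 10 mg/mL stock, that is 10 or 30 µL made up to 1 mL with saline, giving 1% or 3% DMSO. A 25 g mouse gets 0.25 mL.
4. Keep the tube capped and away from light, and inspect it against a dark background before loading each syringe. For a long session, make small batches as you go.

If the cloudy tube is all you have, warm it to 37 °C and vortex or bath sonicate for five to ten minutes. Use it only if it clears completely and stays clear at room temperature. Don't inject it cloudy or filter out the precipitate, because either way you won't know the dose.

If a fresh batch also clouds, lower the CNO concentration if your injection volume allows, or raise the DMSO to about 5%, within your animal protocol. Give the vehicle group the same DMSO percentage. Making a small test dilution now will tell you whether it holds before the mice are waiting.

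For future experiments, CNO dihydrochloride dissolves directly in saline and avoids DMSO altogether. You'll need about 1.2 times the mass for the same freebase dose, using the molecular weight on your batch for the exact correction.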